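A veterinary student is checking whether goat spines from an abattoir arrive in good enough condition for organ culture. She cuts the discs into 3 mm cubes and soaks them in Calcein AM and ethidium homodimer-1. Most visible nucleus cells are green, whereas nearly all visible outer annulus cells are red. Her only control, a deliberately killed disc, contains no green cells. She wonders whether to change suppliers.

**Do these images show that the annulus died in transit?**

They do not. Calcein AM can leave living cells in dense annulus unlabeled, probably because it penetrates poorly, while ethidium still reveals dead ones. Healthy cubes may then score only a few percent. The nucleus is less affected, so the failure resembles regional death.

**Which control would settle the matter?**

She needs a disc dissected immediately after slaughter, with nucleus, inner annulus and outer annulus scored separately. Each should exceed about 85%, calculated as 100 × green/(green + red). Her killed disc lacks green whether or not calcein gets in.

**What should she do if fresh annulus also looks dead?**

She should give all pieces 1 hour at 37°C in 1 mg/mL Collagenase P in serum-free, high-glucose DMEM before staining. Support for this is limited and comes from cattle, so both controls must pass in goat tissue before she judges the supplier. Comparing red counts in killed cubes with and without enzyme checks that digestion is not removing dead cells.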